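Dear colleague,

It is easy to mistake the brain for a ready-made control when a fungal gene is placed under a switch that turns down in mouse lung and on in brain. But the brain can overdrive the gene, which probably explains why fungal numbers fall there too. Subtracting that loss understates the lung effect.

Similarly, when only some cells in a tumour cluster express added focal adhesion kinase, their neighbours seem natural controls. Yet those neighbours can detach most, possibly influenced by the expressing cells, so a gene that promotes detachment appears to prevent it. Each reference shares in the change being measured, which brings me to your project.

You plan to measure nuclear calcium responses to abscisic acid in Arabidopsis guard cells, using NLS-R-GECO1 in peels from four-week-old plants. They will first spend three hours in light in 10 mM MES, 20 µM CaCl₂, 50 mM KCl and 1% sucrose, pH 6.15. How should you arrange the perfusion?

Each nucleus will serve as its own control while already exposed to a solution, and an exposed control can hide a response. Were you to keep the opening buffer flowing, your baseline would resemble the brain or the neighbouring cells. Its raised fluorescence would make the hormone's peaks look too small.

The particular fact you need is that 20 µM CaCl₂ sets these nuclei fluctuating, and 50 mM KCl doesn't prevent it. Those other cases need separate controls, but you can repair your internal one. Open the stomata as planned, then perfuse the same recipe with no added CaCl₂. You need no chelator. Record five minutes of baseline, followed by 45 minutes with 20 µM hormone in that solution. Pilot it first, looking for flat traces with vehicle and a clear response with hormone.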